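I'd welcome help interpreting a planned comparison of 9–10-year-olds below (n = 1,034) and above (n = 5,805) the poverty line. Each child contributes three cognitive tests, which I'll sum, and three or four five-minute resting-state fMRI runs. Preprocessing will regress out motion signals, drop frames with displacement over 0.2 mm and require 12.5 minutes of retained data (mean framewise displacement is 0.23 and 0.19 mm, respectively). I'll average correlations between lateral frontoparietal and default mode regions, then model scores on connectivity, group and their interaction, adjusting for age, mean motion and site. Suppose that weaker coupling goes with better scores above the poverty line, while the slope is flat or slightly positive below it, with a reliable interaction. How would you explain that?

Resting-state connectivity measures shared fluctuations in blood oxygenation, so head movement and breathing can contribute alongside neural activity. Restless children also tend to score lower. If the true slopes were identical, could the extra movement below the poverty line manufacture the interaction?

A uniform artefact in that group would shift its mean connectivity without changing its slope. To cancel or reverse the slope, the artefact would have to track performance differently between groups, after motion regression, censoring at 0.2 mm and adjustment for mean motion. The groups differ by only 0.04 mm before those protections, probably much less than the spread within either. Moreover, if movement inflates coupling and accompanies poor scores, more movement should make the slope more negative below the poverty line, opposite to the supposed result. Added random noise could flatten it, but erasing it would require a near-total loss of reliability, which is implausible with at least 12.5 retained minutes per child. Motion is therefore an unlikely explanation.

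The scores could also hide an association if poorer children clustered at the test floor. That would require severe compression, however, and a sum of three age-appropriate tests should retain ample spread despite a lower mean.

The likeliest reading is that the relationship between coupling and performance really differs with economic circumstances. Above the poverty line, greater separation of frontoparietal control and default mode networks accompanies better scores, perhaps because it limits interference from internally directed thought. Below it, children appear to perform well without that separation, possibly because different experiences favour different strategies or developmental timing. Adaptation remains a hypothesis, and a flat or slightly positive slope does not establish that stronger coupling helps. The supported conclusion is that weaker coupling is not a universal marker of better cognition at this age.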